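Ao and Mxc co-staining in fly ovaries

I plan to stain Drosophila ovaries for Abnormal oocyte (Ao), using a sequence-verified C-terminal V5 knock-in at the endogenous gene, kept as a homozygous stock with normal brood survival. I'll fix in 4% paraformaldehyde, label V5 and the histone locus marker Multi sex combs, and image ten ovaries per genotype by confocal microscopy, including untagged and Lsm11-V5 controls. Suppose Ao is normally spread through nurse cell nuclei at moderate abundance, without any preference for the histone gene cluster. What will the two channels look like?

An endogenous knock-in expresses Ao under its normal regulation, and paraformaldehyde fixes it in place for detection through V5. Mxc marks the histone locus bodies assembled on the histone gene cluster.

A tag that disabled Ao could give a misleading pattern, but loss of ao causes maternal-effect embryonic lethality. These homozygous mothers have only tagged Ao and produce normally surviving broods, so the small tag is unlikely to be disturbing its function or location appreciably.

The V5 channel should show moderate, diffuse signal across nurse cell nuclei, above the background in untagged ovaries. The Mxc channel should show discrete bright foci, often several in each large polyploid nucleus. In the merge, those foci will lie within the Ao signal, but Ao will be no brighter there than in the surrounding nucleoplasm. A line scan will show sharp Mxc peaks over a fairly flat V5 trace.

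By contrast, Lsm11-V5 should form puncta that coincide with Mxc, confirming that the staining can reveal a protein enriched at the histone locus.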